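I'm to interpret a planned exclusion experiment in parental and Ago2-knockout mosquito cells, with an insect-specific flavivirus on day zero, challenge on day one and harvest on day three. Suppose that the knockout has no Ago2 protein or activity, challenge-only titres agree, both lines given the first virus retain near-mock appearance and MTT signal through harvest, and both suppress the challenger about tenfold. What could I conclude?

The obvious worry is a leaky knockout, but the absence of protein and activity disposes of that. What makes me pause is that I'm stressing cells stripped of a defence and then treating low output as a specific effect. Injured cells make less of nearly everything. Acute infection can badly damage RNAi-deficient cells, and that probably can stand in for exclusion that has really been lost.

For that explanation to work, though, the infected knockout must be ailing by harvest. In this scenario its appearance and metabolic signal hold up as well as the parent's, under the same exposure and for the whole experiment. There is no excess injury to supply the suppression.

I'd therefore read the result normally. I'll calculate the log reduction for each line, give confidence intervals, and conclude that Ago2 isn't required for exclusion with this virus pair and schedule.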